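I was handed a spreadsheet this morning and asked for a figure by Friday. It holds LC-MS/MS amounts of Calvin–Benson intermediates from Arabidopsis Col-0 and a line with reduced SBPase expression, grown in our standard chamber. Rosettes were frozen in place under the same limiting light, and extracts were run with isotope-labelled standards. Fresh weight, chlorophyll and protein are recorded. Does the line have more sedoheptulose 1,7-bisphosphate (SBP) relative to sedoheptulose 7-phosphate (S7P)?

A substrate-to-product ratio reflects an enzyme's situation only if the molecules counted are passing through the pathway. That can fail for SBP in cassava and maize, where half or more of the signal may stay unlabelled in ¹³CO₂, either because it is a separate pool or because another compound mimics it. With those crops I would need the labelled fraction before reading anything into the ratio.

These rosettes are Arabidopsis, though, grown in ordinary conditions. SBP in this species has not shown that behaviour and labels along with the other intermediates. I have no reason to discount the peak or delay the figure, so I will use the totals.

I'll divide SBP by S7P within each sample, plot the individual plants, and compare log ratios between genotypes with a confidence interval. The normalisation cancels in the ratio, but I'll check the separate amounts per fresh weight, chlorophyll and protein in case leaf composition differs.

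A higher ratio would fit a shifted balance at SBPase. How much that matters to assimilation is a question for gas exchange.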